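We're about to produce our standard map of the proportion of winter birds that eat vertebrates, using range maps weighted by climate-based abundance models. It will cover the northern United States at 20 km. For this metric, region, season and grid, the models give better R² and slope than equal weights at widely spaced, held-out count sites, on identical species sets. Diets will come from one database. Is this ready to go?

Indirect estimates used as weights always catch my eye, since their mistakes can cost more accuracy than the weighting gains. For many winter bird traits, modelled abundances do worse than treating species alike, probably because they give too much influence to the wrong ones.

That only argues against weights when their added error outweighs their benefit, which would show up as poorer agreement with independent counts. Yours agree better, on both measures, under the conditions in which you'll use them. With identical species sets, the gain can't come from having dropped awkward species. Vertebrate eaters are also a known case in which abundance models can help.

Go ahead as planned. In each cell, divide the modelled abundance of vertebrate eaters by that of all species, and publish with your usual validation figures.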